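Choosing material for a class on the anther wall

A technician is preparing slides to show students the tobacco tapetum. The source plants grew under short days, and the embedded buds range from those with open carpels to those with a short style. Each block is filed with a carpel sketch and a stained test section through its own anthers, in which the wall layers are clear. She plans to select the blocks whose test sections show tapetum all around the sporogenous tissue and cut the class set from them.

Her selection is sound. Mistakes arise when anther anatomy is predicted from the carpels, whose slow closure leaves them open for a time after the inner tapetum has formed. In this collection, however, every block comes with a section of its own anthers, so the tapetum has been observed directly and the sketches play no part in the choice.

She can cut the chosen blocks without estimating bud ages or measuring pistils. She should stain as usual and inspect an occasional section to confirm that the ribbon still passes through the pollen sacs.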